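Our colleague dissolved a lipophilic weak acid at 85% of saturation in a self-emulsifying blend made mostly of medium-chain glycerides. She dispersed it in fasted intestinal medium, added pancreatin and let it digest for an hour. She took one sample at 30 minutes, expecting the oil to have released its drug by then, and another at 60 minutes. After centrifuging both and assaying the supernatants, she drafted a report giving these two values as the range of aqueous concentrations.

Both samples may miss the extremes. Before digestion, fine droplets stay in the supernatant and their drug counts as aqueous, so the concentration can be at its highest. Soon after enzyme is added, drug can drop into a dense oil and precipitate, then partly return before her first sample. She should repeat the run, sampling just before adding pancreatin and about 5 minutes afterwards. She should inhibit lipase at once, centrifuge both samples alike and avoid the oil above the pellet. A short pilot would confirm the timing for her drug.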